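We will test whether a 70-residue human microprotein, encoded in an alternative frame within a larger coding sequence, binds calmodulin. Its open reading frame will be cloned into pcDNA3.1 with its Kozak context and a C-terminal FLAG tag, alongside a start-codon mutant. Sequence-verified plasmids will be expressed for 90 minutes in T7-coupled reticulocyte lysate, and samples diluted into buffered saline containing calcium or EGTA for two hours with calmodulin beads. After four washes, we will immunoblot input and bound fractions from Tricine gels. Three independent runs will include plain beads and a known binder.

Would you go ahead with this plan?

The binding step looks sound to me. Reticulocyte lysate brings its own calmodulin, but a few micromolar in a 25 µL sample is under 0.1 nmol, against roughly 1 nmol on 20 µL of typical beads, so competition should be modest. EGTA left from nuclease treatment should fall well below millimolar calcium after dilution. Translation of the overlapping frame would not produce FLAG, and the start-codon mutant checks the band's identity.

I am less comfortable with the input blot. The tagged product will be about 9 kDa, and a reasonable yield is around a nanogram per microlitre, possibly much less for such a short protein. The same microlitre contains some 50 to 100 µg of haemoglobin, whose chains run at about 15 kDa. A Tricine gel separates those sizes at ordinary loads, but that much globin can spread, distort the region below it and compete for the membrane. Loading a tenth as much would tidy the lane while leaving only about 100 pg of product, which may be near the detection limit.

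Four washes should remove most globin from the bound fractions, so strong binding could still show clearly. The risk is an empty bound lane beside an unreadable input, leaving no way to distinguish failure to bind from failure to express. A larger known binder would run clear of the globin and give no warning. How badly this bites depends on the yield and antibody, but I think it likely enough to plan around.

I would go ahead, but capture an equal aliquot of each translation, including the start-codon mutant, on excess anti-FLAG beads, wash away the haemoglobin and elute with acidic glycine to provide the input sample. Confirm on the first translation that this gives a band near 9 kDa that is absent from the mutant, then run the three calmodulin experiments on the unpurified lysate as planned.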